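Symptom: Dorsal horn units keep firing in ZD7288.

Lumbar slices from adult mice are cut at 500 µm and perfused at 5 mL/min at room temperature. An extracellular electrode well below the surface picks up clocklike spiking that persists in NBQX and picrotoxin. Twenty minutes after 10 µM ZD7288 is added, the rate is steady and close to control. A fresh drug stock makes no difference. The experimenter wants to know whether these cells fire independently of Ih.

Block of a current deep in a cool, thick slice can lag far behind exchange of the bath. At this concentration, nearly complete Ih block can take 70–90 minutes, probably partly because of slow penetration. A neuron may fire steadily on the current that remains, so a flat rate at 20 minutes cannot establish independence. Even an hour may be too short.

First, find the exposure your preparation needs. Voltage-clamp a few neurons at your usual depth, temperature and flow. Before and during the drug, deliver 1.5-second steps from about −60 to −130 mV, taking Ih as steady-state minus instantaneous current. Plot 1 − I(t)/I(baseline) and choose a time when block levels off near completion. If you cannot patch, use 90 minutes, bearing in mind that this figure comes from very few cells.

Then repeat the firing experiment in fresh slices.

1. Record a stable baseline during minutes 0–10.
2. Perfuse 5 µM NBQX and 20 µM picrotoxin during minutes 10–40, so that lost input is less likely to explain later silencing. Minutes 35–40 supply the control rate.
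3. Add 10 µM ZD7288 to that solution during minutes 40–130, or for your calibrated duration.
4. Measure firing in the final five minutes, normally minutes 125–130.
5. Score a unit as inhibited if it fires at 20% of control or less.
6. Analyze regular units separately. Their interval standard deviation divided by the mean is below 0.5, using burst onsets for bursting cells.
7. Run vehicle slices for the same duration to check for rundown, and follow waveforms to detect lost units.

Many regular units that seemed resistant may now fall silent. This supports Ih dependence without proving it, because long exposures can also alter other channels and transmitter release. Recalibrate whenever you change thickness, temperature, recording depth or concentration.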